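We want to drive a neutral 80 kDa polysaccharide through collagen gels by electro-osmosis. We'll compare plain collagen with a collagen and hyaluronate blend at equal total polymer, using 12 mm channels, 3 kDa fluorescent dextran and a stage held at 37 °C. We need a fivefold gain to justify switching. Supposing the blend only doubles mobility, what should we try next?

Before changing recipes, notice that you would be judging two materials with a molecule far smaller than the one you care about. A probe's speed reflects the paths open to it as well as the flow. Its bias drops out of a comparison only if both materials respond to size alike, which equal polymer content doesn't ensure.

Hyaluronate might change how your collagen assembles. If that favours big molecules, the 3 kDa result would undersell the blend, and you could discard a gel that meets your target.

This can happen in gelatin. Moving from 3 to 70 kDa dextran can halve mobility in the plain crosslinked gel but raise it by half with polyacrylate present, tripling the ratio. Pore structure is probably responsible. Findings vary between labs, and for collagen this is only a suspicion.

So test size next. Run neutral 3, 10 and 70 kDa dextrans in both gels, in your working medium, with at least three channels each. Subtract field-off from field-on velocity, and divide by the field calculated from that gel's resistance. Work out a separate ratio at each size, and hold the 70 kDa ratio against your fivefold target.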